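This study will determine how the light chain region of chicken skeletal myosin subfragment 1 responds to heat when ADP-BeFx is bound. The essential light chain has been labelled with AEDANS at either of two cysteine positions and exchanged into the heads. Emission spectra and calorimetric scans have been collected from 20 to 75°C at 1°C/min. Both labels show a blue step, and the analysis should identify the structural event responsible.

The primary comparison will be between unheated spectra of each labelled chain in its free and bound states. We will not infer burial from the shift, because release can itself move AEDANS emission roughly 5 nm to the blue. Support for that direction is sparse, so each site will have its own reference. Matching spectra will exclude release as the sole cause.

We will normalize I450/I535 and fit P(T) = 1 − 1/[1 + exp((T − T0.5)/d)] to obtain the midpoint T0.5 and width d. Free chains will undergo the same ramp.

We will report probable dissociation accompanying regulatory-domain unfolding if these conditions hold:

1. The free chain is bluer than the bound chain and has no step itself.
2. Both sites give similar transitions.
3. An equal mass of αB-crystallin postpones aggregation without moving the step.
4. Light chain remains soluble after heavy chain pellets from heated, cooled aliquots at 140,000 g for 20 minutes.
5. The midpoint lies near the first calorimetric transition.

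We will make no claim about whether unfolding or release comes first, since these measurements cannot order them.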